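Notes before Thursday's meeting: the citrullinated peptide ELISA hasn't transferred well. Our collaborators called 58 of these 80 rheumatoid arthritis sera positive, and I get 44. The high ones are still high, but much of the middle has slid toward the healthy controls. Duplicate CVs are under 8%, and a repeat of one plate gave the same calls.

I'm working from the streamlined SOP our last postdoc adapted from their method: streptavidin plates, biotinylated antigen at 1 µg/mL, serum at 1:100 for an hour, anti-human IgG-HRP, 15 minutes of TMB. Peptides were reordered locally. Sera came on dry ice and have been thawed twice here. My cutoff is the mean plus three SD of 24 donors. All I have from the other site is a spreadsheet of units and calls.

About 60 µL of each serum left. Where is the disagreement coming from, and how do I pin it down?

My best bet is that your assay is less sensitive than theirs, through the streamlined SOP or the reordered peptide. Strong sera can saturate either version, so losses show in the middle. The duplicates and repeat argue against random error, and two thaws shouldn't hurt IgG.

- The SOP may have lost something that matters, such as a longer serum incubation, a particular diluent or detection of IgA as well as IgG. Compare it line by line with their original and restore any differences.
- The streamlining may have pooled peptides that they run in separate wells. A mixture can read below a serum's best single peptide even with antigen in excess, probably because fewer antibodies can bind with both arms, so moderate positives can slip under the cutoff. This varies between assays, so check what your 1 µg/mL contains and test it as below.
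- The peptide may differ in cyclization, citrulline position, biotin placement or spacer. Compare both synthesis reports and reorder to their specification if needed. Linear peptide in place of cyclic could give exactly this pattern.
- The cutoffs may not be equivalent. They report units, presumably from a calibrator, while one or two high donors could inflate your mean plus three SD. That could change the calls, though it wouldn't explain a real loss of separation.

Before Thursday, plot your ODs against their units and inspect the 24 donors, which costs no serum. If the discordant sera follow a smooth curve and sit above most donors, the cutoff is the main suspect. If they merge with the donors, you've lost sensitivity, and if particular sera drop well out of rank, I'd suspect the peptide. Also request their full protocol, plate layout, cutoff definition, calibrator and some peptide.

The deciding experiment is both sites' peptides under both protocols, using eight discordant sera, two high positives and six donors. Duplicate 100 µL wells at 1:100 need about 10 µL of each serum in total. If yours is a pool, also run each member alone at 1 µg/mL with its own cutoff, allowing another 2 µL of serum per peptide. Whichever change restores the middle is the one to adopt, after checking against the arginine control peptide that the recovered signal is citrulline specific.

If none does, try their plates and conjugate, and send blinded aliquots back, with a commercial anti-CCP2 test as an independent comparison, since they could be overcalling. Don't rerun all 80 until the small panel agrees.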